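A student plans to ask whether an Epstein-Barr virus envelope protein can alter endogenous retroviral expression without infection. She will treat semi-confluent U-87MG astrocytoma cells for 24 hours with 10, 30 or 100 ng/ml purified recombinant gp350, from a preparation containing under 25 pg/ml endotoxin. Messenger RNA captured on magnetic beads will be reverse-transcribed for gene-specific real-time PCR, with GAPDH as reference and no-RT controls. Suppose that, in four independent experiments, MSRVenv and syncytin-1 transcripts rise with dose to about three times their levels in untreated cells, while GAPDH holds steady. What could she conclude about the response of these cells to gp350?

Let's start with what we have: two transcripts rising with dose, a steady reference gene, and no virus in the dish. Before crediting gp350, we should ask whether something else in the tube could be responsible, since a contaminant would rise with dose too.

The obvious candidate is endotoxin. The preparation contains under 25 pg/ml, and dilution into medium can only lower that. Even a modest hundredfold dilution would leave under 0.25 pg/ml. Very sensitive cells such as monocytes can respond to tens of picograms per millilitre, but astrocytoma lines generally need nanograms or more. We are probably orders of magnitude short of a stimulating dose. An unidentified impurity can't be strictly excluded, but a minor component of a purified protein used at 10 to 100 ng/ml would have to be very potent, and nothing here points to one.

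Next we should consider genomic DNA, because HERV-W sequences occur in many copies and these assays can amplify them directly. To produce our result, DNA would have to make up much of the signal and increase with gp350 dose in all four experiments. Capturing mRNA on beads removes most of it, and the no-RT controls would reveal what remains. Provided those are negative or far later than the samples, we are measuring RNA.

So she can conclude that gp350 exposure raises MSRVenv and syncytin-1 transcript levels in U-87MG cells in a dose-dependent way, by up to about threefold at 24 hours, without EBV infection. That is a statement about steady-state RNA in this cell line. Identifying the receptor, separating increased transcription from slower decay, and showing more envelope protein would be the next questions, and a gp350-blocking antibody would be a natural way to begin on the mechanism.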